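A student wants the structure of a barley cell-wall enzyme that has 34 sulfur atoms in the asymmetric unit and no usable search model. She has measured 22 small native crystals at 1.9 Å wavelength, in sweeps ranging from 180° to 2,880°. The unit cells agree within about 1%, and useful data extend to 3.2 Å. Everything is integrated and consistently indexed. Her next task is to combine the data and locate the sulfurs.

**How should she combine the data, and why?**

She should give every unmerged data set to phenix.scale_and_merge, keeping Friedel mates separate. Lowering minimum_datafile_fraction to about 0.05 retains her short sweeps. Bijvoet differences are only about 1%, so errors left by routine AIMLESS scaling can bury them at any multiplicity. Local scaling and anomalous weighting can decide whether the same images reveal most sites or almost none.

**Should she drop crystals whose own anomalous correlation is zero?**

No, because most useful crystals may look like that alone. She should keep all the isomorphous ones unless a subset, also merged in Phenix, is clearly better in phenix.anomalous_signal and SHELXC.

**When is she ready to search?**

She should aim for multiplicity in the hundreds and overall I/σ well above 100. These guides rest on one protein, so the search itself is her test. She should cut the data where d″/σ falls to about 1.3–1.4, run up to 10,000 SHELXD trials, and confirm any separate high-scoring group by density modification.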